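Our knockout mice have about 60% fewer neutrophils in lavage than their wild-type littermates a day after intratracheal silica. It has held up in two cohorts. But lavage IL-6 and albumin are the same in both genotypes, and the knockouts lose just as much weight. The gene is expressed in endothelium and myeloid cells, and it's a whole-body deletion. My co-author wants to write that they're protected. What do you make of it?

I wouldn't write "protected". Your data support "reduced airspace neutrophil recruitment at 24 hours, with no detectable change in albumin leak, IL-6 or weight loss". Silica damages macrophages and epithelium directly, so that combination is plausible.

My best bet is impaired trafficking, followed by fewer circulating neutrophils or weaker chemokine signals. Get blood counts, lavage CXCL1 and CXCL2, and lung flow cytometry with intravenous anti-CD45. Neutrophils accumulating in vessels or interstitium suggest a migration defect, low blood counts suggest supply, and low chemokines suggest sensing. Ly6G staining of existing sections is a quick start.

Reciprocal marrow chimeras or conditional deletions would separate endothelial from myeloid effects. To test protection, compare histology and hydroxyproline at day 28.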